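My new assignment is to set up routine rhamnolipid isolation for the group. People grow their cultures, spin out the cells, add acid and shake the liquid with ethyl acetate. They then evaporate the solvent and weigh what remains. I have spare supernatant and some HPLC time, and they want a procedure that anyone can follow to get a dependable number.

The instruction I most need to pin down is "add acid." Protonation favours the solvent, but pH also governs how much material gathers between the layers. That interphase seems to catch product, and it grows on either side of roughly pH 3 in minimal medium. I will write "titrate to 3.0 with HCl, and return with NaOH if you pass it."

Next come one part solvent to five parts sample, half an hour of shaking near 250 rpm at room temperature, and a spin. Nobody should discard the middle layer yet.

How will I know it worked? Testing the spent water would reassure me even with most of the product stuck at the boundary. I must divide the mass in the solvent by the mass originally present, using HPLC concentrations and actual volumes. Subtracting both final phases from the original mass estimates what is stuck.

I cannot assume the optimum transfers between cultures, so new ones get triplicate extractions at pH 2 through 5, judged on organic recovery. I will also recommend minimal medium, since peptide-rich broth may form interphases despite adjustment.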